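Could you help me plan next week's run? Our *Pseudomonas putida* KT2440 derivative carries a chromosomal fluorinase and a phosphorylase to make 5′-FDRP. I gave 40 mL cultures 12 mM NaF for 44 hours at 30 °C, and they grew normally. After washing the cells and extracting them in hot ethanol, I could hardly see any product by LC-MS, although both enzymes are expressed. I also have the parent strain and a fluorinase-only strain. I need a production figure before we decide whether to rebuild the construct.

Leave the construct alone until you have analyzed the culture supernatant. Under these conditions, expect most of the 5′-FDRP there and very little in the cells. Its charge only hinders passage through intact membranes, and fluoride can compromise those while the culture grows normally.

**Set up.** Grow all three strains in triplicate. Withdraw measured volumes just before adding fluoride and about 2, 24, and 48 hours afterward. Centrifuge promptly, and store the medium, wash, and pellet separately.

**Run the medium first.** Prepare submicromolar standards in the parent's spent medium, because the product will be dilute.

**Check your losses.** Add known amounts of 5′-FDRP to duplicate pellets before the ethanol step, and to both liquids. Recovery is the increase measured divided by the amount added. Product lost during heating or drying would otherwise make the cells look emptier than they are.

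**Calculate.** For medium (M), wash (W), and pellet (P), multiply concentration by volume, divide by recovery, and scale to the same volume of culture. Your production figure is M + W + P per mg of dry cells. The share outside is M/(M + W + P). If P is too low to quantify, enter the quantification limit and report a lower bound.

**Follow the precursor.** Look for 5′-FDA in each fraction. The fluorinase-only cells are a useful reference, since it should be recoverable from them.

**Examine the membranes.** Give the producer and parent 12 mM NaF, 12 mM NaCl, or no addition. After a day, read propidium iodide fluorescence relative to cell density. An increase only with NaF, in both strains, points to fluoride itself.

**Check for lysis.** A cytoplasmic enzyme with the same external share as the product suggests broken cells. A far greater product share could reflect leakage, export, or degradation inside, so leave the exit route open in your report.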